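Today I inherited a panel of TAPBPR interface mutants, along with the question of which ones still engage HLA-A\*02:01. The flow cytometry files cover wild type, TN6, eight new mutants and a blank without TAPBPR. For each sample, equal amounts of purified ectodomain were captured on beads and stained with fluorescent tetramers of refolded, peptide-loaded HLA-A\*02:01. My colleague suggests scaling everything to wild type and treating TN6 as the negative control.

Can I trust TN6 here? It misleads when overexpressed with its native transmembrane domain and tail in tapasin-knockout cells, where it still restores surface HLA-A\*02:01, probably by assisting partly folded molecules. That assay needs an anchor that lets TAPBPR reach the surface. These beads, however, carry purified protein that meets only folded MHC-I, which is exactly what TN6 fails to bind. My colleague's plan is right. I will subtract the blank, divide by the blank-corrected wild-type fluorescence, check that TN6 sits near background, and report relative binding.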